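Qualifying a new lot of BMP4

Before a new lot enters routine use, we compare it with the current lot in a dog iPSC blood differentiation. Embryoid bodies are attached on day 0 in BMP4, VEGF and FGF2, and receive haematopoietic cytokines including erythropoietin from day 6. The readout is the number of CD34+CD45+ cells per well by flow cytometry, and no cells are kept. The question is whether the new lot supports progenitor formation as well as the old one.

1. Measure both lots on days 6, 7 and 8, treating day 7 as the main readout. Double-positive cells arise around the cytokine switch and may be undetectable by day 9. At day 12, a good lot and a poor lot could both score near zero.
2. Plate replicate wells for every lot and day from one batch of aggregates. Daily sampling helps distinguish a slightly shifted peak from weak output.
3. Save floating cells during the day 6 change, and combine floating and gently dissociated adherent cells for staining. This is a precaution, as emerging progenitors may still be attached.
4. Gate live single cells and multiply the CD34+CD45+ fraction by the viable count per well. Compare lots using this yield. Do not score by how full the wells look later, since that mostly reflects erythroid accumulation.
5. Before first using a line for this test, profile it with the current lot every day on days 5–9. The expected timing derives from one protocol and apparently one line. Remap it if erythropoietin is omitted or stromal cells are added.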